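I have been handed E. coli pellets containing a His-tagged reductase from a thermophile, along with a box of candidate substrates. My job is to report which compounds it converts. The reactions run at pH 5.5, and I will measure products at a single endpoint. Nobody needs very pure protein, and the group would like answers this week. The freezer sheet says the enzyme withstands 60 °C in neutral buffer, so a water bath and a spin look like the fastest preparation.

An endpoint with no product looks the same whether the enzyme rejected the compound or fell out of solution. I therefore need solubility at pH 5.5, and the freezer sheet says nothing about that. Heat-enriched protein can look fine at neutral pH and then mostly precipitate on acidification. Perhaps heat damages it subtly, or leftover host material aggregates with it. The cause is unproven, and the evidence covers only one enzyme.

Since mine has a tag, I will skip the water bath. I will work out my needs as mg = µM × mL × kDa / 1000, bind clarified lysate to a little cobalt resin, wash at neutral pH and elute at pH 7.4. The stock stays there until I assemble reactions, because eluting into acid risks lower recovery. The eluate also buffers, so I must measure the mixture's pH.

First, though, one aliquot will sit through the full incubation at assay concentration, pH and temperature. I will spin it and compare both fractions by SDS-PAGE. If the enzyme stays dissolved and converts a known substrate, I can start screening.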